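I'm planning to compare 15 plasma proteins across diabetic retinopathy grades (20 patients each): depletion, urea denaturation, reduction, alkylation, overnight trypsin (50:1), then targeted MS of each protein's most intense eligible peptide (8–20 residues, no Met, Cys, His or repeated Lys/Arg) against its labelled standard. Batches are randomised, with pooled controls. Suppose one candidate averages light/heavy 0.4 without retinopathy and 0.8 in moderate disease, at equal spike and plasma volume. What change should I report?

With equal spike and plasma volume, the light/heavy ratio tracks the amount of endogenous peptide recovered, so 0.8 against 0.4 is a doubling. The question is whether that peptide fairly represents its protein.

A labelled peptide corrects for ionisation differences, but not for losses during depletion or incomplete digestion. A constant shortfall cancels between groups, however. To create this result, recovery would have to be twice as high in moderate disease, which is unlikely with identical processing and randomised batches. Your pooled controls will show whether preparation varies on anything like that scale.

Modification or interference could differ with disease. Glycation can block cleavage at lysine, but it usually affects a small fraction of any one site, and more glycation in the worse group would lower the signal. Your sequence rules already avoid the main oxidation and missed-cleavage problems. An interfering species would have to contribute as much signal as the entire baseline peptide, which should normally be evident from mismatched light and heavy transition ratios or peak shapes. A second peptide would be useful in later validation, but nothing here suggests it would reverse the finding.

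Report an approximately twofold higher plasma level (a 100% increase, log2 fold change of 1) in moderate retinopathy than in patients without retinopathy, with its confidence interval. Name the surrogate peptide and describe this as a relative difference in protein abundance measured through that peptide.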